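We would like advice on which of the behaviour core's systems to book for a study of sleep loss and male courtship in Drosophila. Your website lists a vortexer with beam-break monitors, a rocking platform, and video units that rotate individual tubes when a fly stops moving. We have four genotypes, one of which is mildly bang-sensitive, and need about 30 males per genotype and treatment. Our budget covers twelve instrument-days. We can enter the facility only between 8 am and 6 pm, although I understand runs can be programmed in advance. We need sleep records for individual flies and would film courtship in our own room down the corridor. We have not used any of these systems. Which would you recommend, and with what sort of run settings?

I would book the video units that rotate individual tubes. They give individual sleep records and disturb flies only when they stop moving, which should be gentler on your bang-sensitive line. Vortexing could trigger seizures, and a rocker alone provides no sleep records.

Load males aged 4 to 5 days, allow a day to settle and a day of baseline, then deprive them for 16 hours at 25 °C, because the 12-hour night alone can leave morning courtship nearly intact. Start with a 1-second rotation after 20 seconds of immobility. Entrain the flies to lights-on at 9 am and programme rotation from 5 pm to 9 am, so you can collect them and film within 30 minutes. Transfer without anaesthesia, with rested controls handled identically.

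Two treatments require 240 males, so load about 280. I would spend three days on a pilot and nine on three runs of roughly 96, with every group in each run. Confirm capacity and billing first, because this assumes 72 hours per run and that an instrument-day covers enough units. If not, let the flies settle in tubes in your own incubator.

In the pilot, check sleep loss, rebound and whether the sensitive line seizes or climbs poorly. Confirm that courtship falls in your control genotype too, since rotation may need a different duration from shaking. If possible, assess mechanical stress with controls given the same number of rotations within the final 8 hours, so they lose less sleep but have no extra time to recover. The vortexer is the fallback if capacity is too low, but only for genotypes that tolerate it.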